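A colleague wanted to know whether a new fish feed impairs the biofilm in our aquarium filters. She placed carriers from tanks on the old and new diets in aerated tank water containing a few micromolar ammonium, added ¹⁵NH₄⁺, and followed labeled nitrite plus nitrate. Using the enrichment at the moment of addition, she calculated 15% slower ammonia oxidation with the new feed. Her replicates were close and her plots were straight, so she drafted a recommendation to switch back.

**Review**

The recommendation is premature. Residues of the new feed might decompose faster, supplying more unlabeled ammonium. Equally active biofilms would then make less labeled product, reproducibly and almost linearly.

She should repeat the assay, measure ammonium's ¹⁵N fraction at zero and three later times, and divide each product slope by the time-averaged fraction.

As a cross-check, or if ammonium isotopes are unavailable, she should pair vessels for each diet. One gets ¹⁵NH₄⁺ with plain nitrite, and the other gets matching amounts of plain ammonium and ¹⁵NO₂⁻. After measuring nitrite and nitrate concentrations and labeling, with sulfamic acid removing nitrite before nitrate analysis, she can calculate for the second vessel:

Ammonia oxidation = {Δ[¹⁴NO₂⁻] + Δ[¹⁵NO₃⁻] × (1 − f)/f}/Δt.

Here f is nitrite's mean ¹⁵N fraction over the interval. Biofilms can denitrify, so she must confirm that label lost from nitrite reaches nitrate. At such low ammonium, she should compare first-order constants too.

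The feed deserves blame only if the deficit survives correction or the nitrite check.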